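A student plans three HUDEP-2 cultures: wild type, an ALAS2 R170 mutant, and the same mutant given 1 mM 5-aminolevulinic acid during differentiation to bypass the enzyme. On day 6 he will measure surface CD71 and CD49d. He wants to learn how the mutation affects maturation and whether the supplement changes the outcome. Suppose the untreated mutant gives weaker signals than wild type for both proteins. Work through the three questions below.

Question 1. Can he conclude that the untreated mutant is more mature?

He cannot. Lower CD71 and CD49d indicate a later stage in unperturbed differentiation. In these heme-deficient mutants, however, both markers are reduced while mature erythroblasts account for less of the population on stained slides than they do in wild type. The two standard measures give opposite orders. The agreement between CD71 and CD49d is not independent evidence, as one metabolic disturbance can alter both proteins.

Question 2. How should he assess the three cultures?

He should pair the cytometry with a count of morphological stages. First, he grows the cultures side by side and takes two portions from each on day 6. Second, he measures the markers on one portion, keeping the settings constant. Third, he prepares May-Grünwald-Giemsa slides from the other. Fourth, he assigns cells to stages and expresses each stage as a percentage of all cells scored. Emphasizing nuclear condensation is a reasonable precaution here, because his cultures will differ in hemoglobin, which affects the color of the cytoplasm. Finally, he tabulates marker levels beside stage percentages for every condition. The slide count matters most, since without it he would never see the conflict.

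Question 3. If the supplement increases the share of mature-looking cells, does that prove the slides right, and what should he write?

It does not prove them right. The supplement does increase that share in these mutants, but it raises hemoglobin too. The cells could be advancing further, or they could look older because they now stain differently. He can report the observation without choosing between those readings. He should present both datasets, describe the untreated mutant as having lower surface markers by flow cytometry, and describe any rescue seen on the slides as an increase in mature-looking cells by morphology.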